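Why might two different molecular tethers seem to work equally well? Short and long synthetic links between peroxisomes and the endoplasmic reticulum can boost calcium transfer between these organelles similarly, yet differ once the cell's natural tether is depleted. Native contacts probably disguise the difference. More generally, variants are hard to tell apart while something else is doing their job.

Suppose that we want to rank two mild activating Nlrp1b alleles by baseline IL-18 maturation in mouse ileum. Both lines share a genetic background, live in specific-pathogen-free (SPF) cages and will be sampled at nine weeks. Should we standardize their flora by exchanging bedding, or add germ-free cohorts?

The alleles are our two tethers, and commensals, which induce IL-18 regardless of genotype, are the native contacts. Exchanging bedding only spreads that background evenly, so both alleles might score as wild type. Such concealment is likely for one NLRC4 line and untested for these.

Add germ-free cohorts, in which wild-type IL-18 almost disappears and mutation-driven IL-18 may survive.

1. Rederive heterozygous embryos and breed homozygous and wild-type littermates for each line.
2. Keep matched SPF groups, in case an allele depends on microbes.
3. Confirm sterility, and check that wild-type tissue IL-18 has dropped sharply.
4. Blot whole ileum, and rank alleles by their excess of 18 kDa IL-18 over wild type within each housing condition.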